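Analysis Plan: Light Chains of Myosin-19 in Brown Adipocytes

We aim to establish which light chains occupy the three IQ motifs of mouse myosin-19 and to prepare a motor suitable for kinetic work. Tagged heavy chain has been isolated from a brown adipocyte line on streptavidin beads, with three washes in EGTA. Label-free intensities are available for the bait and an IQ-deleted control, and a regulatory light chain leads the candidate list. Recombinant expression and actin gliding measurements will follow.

Enrichment after washing reflects slow dissociation, so it cannot count occupied sites. Calmodulin may be undetectable in EGTA eluates yet fill most of the active neck in EGTA.

We will therefore compare bait with control in both 1 mM EGTA and 1 mM calcium, advancing all enriched chains plus calmodulin. Motor will be coexpressed with regulatory chain and calmodulin, then purified with free calmodulin present.

The primary analysis will be calcium-free gliding speed against each added chain, alone and in combination, with calmodulin spanning 0–10 µM. We will fit v = v0 + (vmax − v0)C/(EC50 + C), with C the added concentration and v0 the baseline speed. Rescue will suggest vacancies. Because surplus regulatory chain can slow the motor, it will be supplied solely by coexpression if it reduces calmodulin's rescue, and calmodulin will remain saturating. Supplements will be dropped if occupancy is complete and additions have no effect.

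Claims about composition will additionally require light-chain ratios after actin cosedimentation, the complex's mass, and IQ-dependent recruitment in adipocytes.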